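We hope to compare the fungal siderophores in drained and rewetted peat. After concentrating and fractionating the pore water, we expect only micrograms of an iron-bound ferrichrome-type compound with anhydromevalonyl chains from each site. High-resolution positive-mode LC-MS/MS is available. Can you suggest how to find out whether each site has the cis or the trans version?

Take the metal out of part of each fraction with 8-hydroxyquinoline, as iron-bound isomers seem indistinguishable by fragmentation. Acquire [M+H]⁺ spectra alongside desferrirubin (trans) and desferrirhodin (cis), keeping settings fixed. The former readily loses hydroxyornithine, 130.074 Da, which you must tell apart from 130.063 Da. The latter predominantly loses acyl groups of 112.052 Da. This is known for those pure compounds, but peat may contain isomer mixtures, for which it isn't established. Where the standards contrast sharply and a fraction mirrors one, give a tentative assignment. Elsewhere, withhold it and pool material for NMR.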